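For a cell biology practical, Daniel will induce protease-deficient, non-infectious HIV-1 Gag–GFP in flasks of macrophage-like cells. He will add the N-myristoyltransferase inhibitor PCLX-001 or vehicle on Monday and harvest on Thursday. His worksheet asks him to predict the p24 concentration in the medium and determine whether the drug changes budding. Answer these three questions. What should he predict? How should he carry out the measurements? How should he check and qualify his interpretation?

Answer 1. He should predict more p24 in the medium and fewer particles. Budding requires myristoylation, but Gag that cannot assemble apparently still leaves the cells as soluble protein. A p24 ELISA counts both forms, so it can read about three times vehicle when particle release is undetectable. Paired only with a lysate blot, that reading would falsely suggest improved budding.

Answer 2. He must measure the particles separately. First, he chooses a dose that reduces clickable myristate analog incorporation without harming viability, since dying cells release Gag. About 1 µM is a reasonable starting point, but twice that may be toxic. Second, he clears the medium at 3,000 g for 10 minutes and saves an aliquot for ELISA, labeling that graph "total supernatant p24". Third, he pellets the remainder through 20% sucrose at roughly 120,000 g for one hour at 4°C and blots equal proportions of each pellet for Gag. Fourth, he divides treated by matched vehicle for total, pelleted and cellular Gag. A higher total, a weaker pellet and unchanged cellular Gag point to blocked assembly with soluble release.

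Answer 3. If the pellet is empty, he should spike treated medium with vehicle supernatant and confirm that the band returns. Treating vehicle supernatant with 1% NP-40 before spinning tests whether pelleting requires membranes. A proteasome inhibitor tests whether degradation explains the missing particles. Microscopy should show that Gag clusters colocalizing with CD81 are lost, and assaying the liquid above the cushion would confirm soluble Gag directly.

He should note that the exit route is unknown and that the threefold estimate derives from one engineered line. The rise need not occur in infected primary macrophages, where cellular Gag can also fall. Since the drug acts on host proteins too, he cannot assume the same increase for myristoylation-site mutants or other assembly inhibitors.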